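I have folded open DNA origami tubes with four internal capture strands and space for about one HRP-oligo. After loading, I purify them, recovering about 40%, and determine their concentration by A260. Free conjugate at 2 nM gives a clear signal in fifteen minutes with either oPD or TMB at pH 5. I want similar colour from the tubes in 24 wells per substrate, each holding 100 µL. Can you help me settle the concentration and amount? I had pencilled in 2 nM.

Measure activity per tube before committing to 2 nM. A260 includes unoccupied tubes, and confinement may also slow HRP, although that mechanism is unproven. Tubes like yours can be roughly five times less active than free conjugate with oPD, and weaker still with TMB. However, HRP in well-loaded closed cages can run about nine to ten times faster than free enzyme with ABTS at pH 7.5. Outcomes differ among labs, and which difference in setup matters is unknown.

1. Prepare independent loadings, keeping all four capture strands.

2. Put tubes lacking capture strands through the same loading and purification. A little surviving free HRP can dominate the colour, so improve the cleanup if this control is active.

3. Make the reference from 2 nM conjugate and empty tubes unable to bind it. Match pH, salts, peroxide and solvent, including any that arrives with the TMB.

4. For each substrate, try tubes at about 0.2, 0.6, 2, 10, 20, 40 and 80 nM, with enzyme-free blanks.

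5. Subtract the blanks and use initial slopes that scale with concentration. For each substrate, compute r = (tube slope/tube concentration) / (reference slope/2 nM).

6. Set the working concentration to 2 nM/r. This already accounts for empty tubes. Extra substrate is unlikely to rescue a low rate, because Michaelis constants tend to shift only moderately.

7. Confirm the colour at fifteen minutes.

8. Calculate pmol as nM × µL per well × wells / 1000. Add pilots and repeats, then divide by 0.4 for recovery.

If you must buy scaffold first, one downside scenario is 10 nM for oPD and 20–40 nM for TMB, the latter being an unmeasured allowance. That means 24 pmol plus 48–96 pmol of tubes, or 180–300 pmol of scaffold before pilots and repeats. Replace those figures as soon as you have your own ratios.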